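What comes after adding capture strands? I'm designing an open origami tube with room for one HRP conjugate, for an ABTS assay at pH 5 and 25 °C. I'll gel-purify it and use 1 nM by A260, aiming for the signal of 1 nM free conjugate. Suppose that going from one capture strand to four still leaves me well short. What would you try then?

Best answer: I'd question the target. You are measuring the amount of a carrier and expecting the performance of its cargo in free solution. Those can part company whenever loading is incomplete or the cargo's surroundings change. A260 sees tubes whether or not they contain HRP, and restricted diffusion or local acidity might slow the enzyme that is there. You could keep redesigning a tube that only needs a higher dose.

Keep the four strands, since having one can cost about threefold in rate. Even with four, though, tubes at pH 5 can fall about fivefold below free conjugate with oPD, sharply with ABTS, and furthest with TMB. Not every lab sees a loss. Closed, highly loaded cages can reach 9–10 times free turnover with ABTS at pH 7.5, and which difference matters hasn't been tested.

So measure your own construct. Run 0.1, 0.3, 1, 5, 10, 20 and 40 nM beside the free reference in your ABTS buffer, using independent loadings. Take tubes without capture strands through loading and purification too, because a trace of leftover enzyme can dominate a weak signal. Work out initial rate per mole relative to free conjugate, and divide 1 nM by that figure to get your dose.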